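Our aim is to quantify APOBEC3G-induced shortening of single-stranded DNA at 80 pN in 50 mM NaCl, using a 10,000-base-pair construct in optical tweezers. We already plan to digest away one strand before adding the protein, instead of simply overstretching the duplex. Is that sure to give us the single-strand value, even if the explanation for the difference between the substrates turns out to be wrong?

Yes, provided the digestion is complete. To see why, write the shortening of force-melted duplex as

D = s + e,

where s is the shortening of a lone strand and e is the extra that appears when the complement remains attached. For APOBEC3G in your conditions, D is about 10s, so e makes up about nine tenths of the signal.

The origin of e is unsettled. Sharing 80 pN between two strands would reduce the extension from about 0.60 to 0.55 nm/nt, or roughly 500 nm on your construct. That is about the right size, which makes load sharing likely, but compaction enabled by the second strand is also possible. In either case, e requires the complement. Take it away and e = 0, leaving s whichever account is correct.

Hold the construct at 50 pN and let the exonuclease activity of T7 DNA polymerase run to completion. Wash back into your measurement buffer, record a baseline at 80 pN, and add 50 nM APOBEC3G. Take the baseline minus the plateau as your single-strand shortening.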